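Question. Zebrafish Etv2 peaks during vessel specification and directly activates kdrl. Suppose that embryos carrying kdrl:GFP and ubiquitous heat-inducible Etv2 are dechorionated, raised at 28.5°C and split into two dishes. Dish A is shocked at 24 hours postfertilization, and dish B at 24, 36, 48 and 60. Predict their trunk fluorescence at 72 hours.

Model answer. Dish B multiplies a stimulus, but output need not follow input, and beyond an optimum it declines. Bifidobacteria show this pattern, for unknown reasons, when extra milk oligosaccharide lowers their final density. With shocks as the supply and green fibres as the yield, simple extrapolation risks greatly overrating B.

The size of the fall has to be known from this system. Repeated Etv2 induction extinguishes even its own target's reporter, possibly through toxicity. Expect robust ectopic GFP in A and essentially none in B, along with dim intersomitic vessels and cardiac edema.

Use one 30-minute shock at 38.5°C for conversion, with heated siblings lacking inducible Etv2 as controls. Cultured human cells can convert during days of continuous induction, so there, test that too, with and without withdrawal.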